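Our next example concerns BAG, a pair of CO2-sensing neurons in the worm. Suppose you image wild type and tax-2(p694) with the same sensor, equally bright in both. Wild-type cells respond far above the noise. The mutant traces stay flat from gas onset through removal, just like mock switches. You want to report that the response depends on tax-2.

Compare the genotypes directly, using (Rf − R0)/R0 with ratios from before and during CO2, and report the loss. When would you hesitate? You would if some response survived, because p694 is a promoter allele and might leave gene function behind. That is why AFD needs a true null beside it. But these BAG traces are flat throughout, and the sensor is bright enough to reveal a response. There is no surviving activity to misread as independent of TAX-2, so your straightforward interpretation stands.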